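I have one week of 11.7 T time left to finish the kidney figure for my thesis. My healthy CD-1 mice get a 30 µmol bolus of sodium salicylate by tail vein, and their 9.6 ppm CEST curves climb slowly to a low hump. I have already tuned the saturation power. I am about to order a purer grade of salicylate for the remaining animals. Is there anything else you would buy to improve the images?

Order aspirin DL-lysine. Purer salicylate will distribute just as your current batch does, and delivery appears to be the limitation. Although aspirin starts out CEST-silent, the mouse deacetylates it so quickly that kidney contrast can climb sooner and peak roughly threefold higher.

Dissolve it just before use at 98 mg/mL in sterile water, confirm that this high dose is tolerated, and inject 100 µL intravenously. Record from baseline through 60–70 minutes, expecting the maximum at 30–40. Support for the gain is still slim, so spend your first day checking it against equimolar salicylate.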